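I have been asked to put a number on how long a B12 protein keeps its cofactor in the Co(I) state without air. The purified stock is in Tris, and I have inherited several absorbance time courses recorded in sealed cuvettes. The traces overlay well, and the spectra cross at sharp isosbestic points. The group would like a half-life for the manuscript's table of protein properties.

A quick fit would credit the protein with a timescale that may belong partly to its buffer. In CarH, Co(I) turns into Co(II) faster in Tris than in phosphate. Isosbestic points suggest a clean conversion and overlaid traces show repeatability, but neither tells me what drives the reaction.

So I need a second buffer before I fill in that table. I will exchange some stock thoroughly into 50 mM sodium phosphate, 100 mM NaCl, pH 7.5, and run it beside a Tris sample at equal pH, ionic strength and temperature, with identical degassing and illumination. I will follow the fall at 388 nm and the rise at 475 nm. If they are exponential, I will fit A(t) = A∞ + ΔA·exp(−kt) and take ln(2)/k as the half-life.

Should the rates differ, I will add Tris back to the phosphate sample and see whether k climbs with concentration. The evidence comes from CarH alone, so I cannot borrow a correction factor. My entry will give buffer, concentration, pH and temperature, with the phosphate value marked as a lower bound on the protein's capacity.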